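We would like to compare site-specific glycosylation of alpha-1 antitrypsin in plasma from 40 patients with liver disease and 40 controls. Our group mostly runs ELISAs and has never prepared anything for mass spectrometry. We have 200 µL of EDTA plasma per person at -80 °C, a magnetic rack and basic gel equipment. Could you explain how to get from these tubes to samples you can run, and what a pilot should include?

I'd capture alpha-1 antitrypsin (AAT) on magnetic antibody beads, then digest it with its glycans attached for LC-MS. Plasma contains about 1 to 2 µg/µL, so you have plenty.

1. Thaw on ice, spin at 10,000 g for 10 minutes and make 20 µL aliquots in low-binding tubes.

2. Covalently couple polyclonal anti-AAT to the beads, as a polyclonal is less likely to favour particular glycoforms.

3. Dilute plasma 1:100 in PBS and rotate 200 µL for an hour with enough beads to bind 10 µg AAT.

4. Wash three times with PBS and twice with 50 mM ammonium bicarbonate. Avoid your ELISA buffers, because Tween and blocking proteins swamp the signal.

5. Elute twice with 50 µL of 0.5% formic acid. Check a neutralised portion on a gel for a band near 52 kDa, and freeze the rest. This is a good point to hand over, on dry ice.

6. To digest it yourselves, dry it, redissolve in bicarbonate, reduce with 5 mM DTT (30 minutes, 60 °C) and alkylate with 15 mM iodoacetamide (30 minutes, dark). Add sequencing-grade trypsin at 1:25 by weight overnight at 37 °C, acidify and desalt on C18 tips.

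For the pilot, use five patients, five controls, three separate preparations of pooled plasma, purified AAT and a blank without plasma. Check by ELISA that over 90% is captured. Look for glycopeptides at all three sites (Asn46, Asn83 and Asn247 in mature numbering), with CVs below about 20% for major glycoforms. Asn83 lies on a long tryptic peptide and may need a second protease.

If the beads disappoint, try a commercial AAT affinity resin. Cutting out the gel band helps with dirty eluates, at some cost in recovery.

In the full study, randomise patients and controls across batches, with the pool in each. Match for age and sex, and record CRP and AAT genotype, since inflammation alters glycosylation and the Z variant lowers AAT levels.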